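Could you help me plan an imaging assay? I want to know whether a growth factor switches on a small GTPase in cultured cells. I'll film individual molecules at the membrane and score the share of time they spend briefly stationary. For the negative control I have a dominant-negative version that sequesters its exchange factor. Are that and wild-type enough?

Add an active mutant, and compare all three at matched expression, in about 20 starved cells apiece, before and after stimulation. Your control could set the baseline too high. Inactive KRAS S17N stops more than wild-type or oncogenic KRAS in EGF-stimulated SW48 cells, where it seems to be detained by its activator, SOS1. The outcome varies from lab to lab, so let your own cells decide. Should your dominant negative stop clearly more than starved, unstimulated wild-type, make the latter your reference and verify GTP loading by pull-down.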